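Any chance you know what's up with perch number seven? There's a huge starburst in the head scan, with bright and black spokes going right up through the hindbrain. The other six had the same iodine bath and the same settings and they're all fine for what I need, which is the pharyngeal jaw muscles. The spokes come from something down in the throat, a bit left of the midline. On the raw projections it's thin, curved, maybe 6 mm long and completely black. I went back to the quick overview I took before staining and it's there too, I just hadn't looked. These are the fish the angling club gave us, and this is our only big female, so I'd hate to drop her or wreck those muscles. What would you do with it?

It's almost certainly a swallowed fish hook or a broken piece of one. Metal blocks the beam and causes those spokes, so I'd remove it and rescan.

1. Locate the point and barb using two projections at right angles.
2. Under a dissecting scope, go in through the mouth or under the left gill cover with fine forceps, keeping her moist.
3. Back it out if it's loose. If the barb is buried, snip the shank and ease the piece out point first to limit tearing.
4. Check one projection for fragments, then rescan with your original settings.

If it's lodged in the muscles you need, leave it. Raise the voltage, add about 0.5 mm of copper, lengthen the exposure and tilt her so the streaks miss the right-hand muscles, then measure that side in all seven.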